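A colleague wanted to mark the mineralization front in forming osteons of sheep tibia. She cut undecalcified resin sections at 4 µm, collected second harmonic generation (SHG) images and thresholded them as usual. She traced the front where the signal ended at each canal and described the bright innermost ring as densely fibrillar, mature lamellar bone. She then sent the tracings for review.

The ring is probably deep osteoid, which would put her front roughly 8 µm too far into the canal. In such sections, this unmineralized layer can outshine mature bone while holding far fewer fibrils, possibly because mineral attenuates SHG. Support for that pattern is limited, so she should check directly. She should map calcium and phosphorus on the very sections she imaged, register the maps by osteocyte lacunae and retrace the front from the mineral. Any bordering ring with SHG but little or no mineral should be provisionally relabeled deep osteoid.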